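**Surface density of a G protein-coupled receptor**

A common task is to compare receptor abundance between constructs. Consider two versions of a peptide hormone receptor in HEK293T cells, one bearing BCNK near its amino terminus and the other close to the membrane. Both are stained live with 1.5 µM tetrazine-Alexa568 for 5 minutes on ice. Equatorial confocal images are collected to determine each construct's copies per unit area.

Dye signal becomes a receptor count only when the labeled fraction is known. The expression 1 − exp(−k[dye]t), with solution constants, predicts 50-100%. Live cells instead tend to show a burst of 1-2 minutes and a prolonged slow rise, so exposed sites reach roughly 20% and membrane-proximal sites often less. Forcing the reaction is unrewarding: added time and warmth contribute little, while higher concentrations give sublinear gains and may cause damage.

Each construct therefore needs its own calibration against a cytoplasmic eGFP fusion.

1. Relieve tetrazine quenching by incubating a dye sample with 500-fold excess BCNK for 30 minutes.
2. Determine brightness B, the count rate per particle, for this sample and for eGFP by solution fluorescence correlation spectroscopy under imaging conditions.
3. Record 15-40 cells by photon counting below detector saturation, masking the membrane identically in both channels.
4. Evaluate N = mean counts / (pixel dwell time × B), dividing the eGFP value by its fluorescent fraction, 0.8.
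5. Report efficiency as N(dye) / N(eGFP) and density as N(eGFP) / (πw₀z₀), where w₀ and z₀ are the lateral and axial focal radii.

Reported efficiencies are inconsistent across laboratories, and readers should confirm the low yield in their own system.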